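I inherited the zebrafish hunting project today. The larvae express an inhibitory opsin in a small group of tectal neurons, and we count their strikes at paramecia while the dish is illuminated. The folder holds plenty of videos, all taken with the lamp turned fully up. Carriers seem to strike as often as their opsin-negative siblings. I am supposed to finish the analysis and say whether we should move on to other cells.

I really have just one light dose here. Behavioral effects need not grow with brightness, and one present under weak illumination can be gone at maximum. Scoring more of these videos cannot uncover it.

I'll test carriers beside siblings at 1, 5, 20 and 100 percent, since light alone can alter hunting. I'll estimate carrier minus sibling strike rate at each level, with intervals adjusted for multiple comparisons, test the genotype-by-dose interaction, and repeat anything promising in another clutch. The precedent is slim and from flies, but until I've checked, these cells remain candidates.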